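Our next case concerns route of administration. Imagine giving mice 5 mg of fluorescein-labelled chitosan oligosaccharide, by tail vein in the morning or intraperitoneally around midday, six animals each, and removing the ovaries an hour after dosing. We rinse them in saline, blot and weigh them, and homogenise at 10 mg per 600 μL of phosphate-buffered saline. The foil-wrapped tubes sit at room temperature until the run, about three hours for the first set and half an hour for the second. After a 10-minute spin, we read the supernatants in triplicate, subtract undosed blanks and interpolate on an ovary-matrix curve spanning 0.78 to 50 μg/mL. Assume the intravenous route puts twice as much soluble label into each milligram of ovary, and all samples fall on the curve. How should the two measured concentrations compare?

I notice that route is tied to waiting time, since the intravenous homogenates stand about two and a half hours longer. Could that change their signal? To erase a twofold difference, they would have to lose half their fluorescence in that interval. Foil prevents photobleaching, and fluorescein and its usual linkage to the sugar are reasonably stable for hours near neutral pH. Fluorescein is sensitive to acidification, but 10 mg of tissue in 600 μL is roughly a sixtyfold dilution, so the phosphate should hold the pH steady.

I also consider whether tissue enzymes could cut the oligosaccharide, or whether it could stick to debris and be spun out. Cutting the chain leaves the dye fluorescent and soluble. It would brighten the sample appreciably only if the conjugate were labelled densely enough to quench itself, which I have no reason to expect for these short chains. Binding to debris should occur mostly early in both sets, and a large additional loss in such dilute homogenate seems unlikely. My rough expectation for all the standing effects is a few percent to perhaps ten percent, well short of what would change the comparison.

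Morning versus midday dosing could affect delivery, and intraperitoneal dosing could leave label on the ovarian surface. However, the ovaries are rinsed, and the twofold difference in soluble label is already given, so I see little left for these to alter. Both sets have the same tissue dilution, blank correction and matrix curve, and both fall within its range.

I therefore expect the intravenous samples to read about twice the intraperitoneal concentration, whether expressed per millilitre of supernatant or per milligram of ovary. For example, 5 μg/mL after intraperitoneal dosing would correspond to about 10 μg/mL after intravenous dosing, or roughly 0.3 and 0.6 μg/mg. The unequal wait should not materially distort that ratio.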